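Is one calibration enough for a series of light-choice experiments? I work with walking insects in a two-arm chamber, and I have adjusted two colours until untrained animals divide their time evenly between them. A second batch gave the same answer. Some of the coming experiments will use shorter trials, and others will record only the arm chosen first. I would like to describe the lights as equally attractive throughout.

No, your match covers only that measure and trial length. If one colour holds animals longer, equalising time tends to dim it until fewer pick it first. Short trials then favour the other colour, however well the calibration repeats.

For each experiment, test several intensity ratios at its actual duration. Fit its score against log ratio, and choose the setting giving half the first entries or equal time, as appropriate. Not every pair is affected, so count first choices separately and plot arm occupancy each second. Curves that separate and then cross expose opposing biases.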